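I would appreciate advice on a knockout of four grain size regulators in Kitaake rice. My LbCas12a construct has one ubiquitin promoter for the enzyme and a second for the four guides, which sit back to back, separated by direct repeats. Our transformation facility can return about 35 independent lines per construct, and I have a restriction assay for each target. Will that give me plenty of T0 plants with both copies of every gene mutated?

You may get some, but expect them to be a minority. Strong expression and Cas12a's own processing do not ensure that a compact array edits well in stable rice, even if you add ribozymes at its two ends.

Your most useful step is to give each crRNA its own upstream hammerhead and downstream HDV ribozyme. Join these four modules by Golden Gate and retain your two promoters. With both features, biallelic editing can be nearly complete across four targets. Merge enzyme and array into one transcript only if size forces you to, ending the array with an extra direct repeat and accepting fewer full knockouts.

Not every lab sees this ranking, so send both the old and new vectors, with matching spacers, for 35 lines each. A three-line trial could flatter a poor vector. Confirm your digests by amplicon sequencing, and keep monoallelic and chimeric calls out of the success count. The fraction f biallelic at all four sites then sizes future orders: ln(0.05)/ln(1-f) lines gives a 95% chance of at least one success.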